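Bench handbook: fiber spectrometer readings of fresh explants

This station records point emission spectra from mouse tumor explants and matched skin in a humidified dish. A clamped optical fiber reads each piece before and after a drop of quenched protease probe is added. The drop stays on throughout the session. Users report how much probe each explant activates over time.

1. Save spectra of each untreated piece and the empty dish, then lock the settings. Both backgrounds contribute to later readings.
2. Read skin immediately after dosing. This is the crucial reference: intact probe glows, possibly with its own spectral shape, and tumor alters it too quickly. Compare it with probe in a tube.
3. Read tumor at peak response to capture activated probe in its tissue environment.
4. Subtract each piece's autofluorescence from these two references so that they describe probe alone.
5. Fit every reading as a nonnegative sum of activated probe, intact probe, tissue and dish. Merely subtracting the starting intensity would confuse a spreading drop with changing activity.
6. Report the activated weight minus its untreated value. Keep the sampled area and drop volume constant so that pieces are comparable.
7. Run an inhibitor-treated piece, because spectral changes need not be enzymatic.
8. Compare fits with and without the intact reference, since the benefit is unproven on this instrument. If the normalized probe shapes match within repeat variation, or their weights seesaw, revert to one dye spectrum, baseline subtraction and the inhibitor control.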